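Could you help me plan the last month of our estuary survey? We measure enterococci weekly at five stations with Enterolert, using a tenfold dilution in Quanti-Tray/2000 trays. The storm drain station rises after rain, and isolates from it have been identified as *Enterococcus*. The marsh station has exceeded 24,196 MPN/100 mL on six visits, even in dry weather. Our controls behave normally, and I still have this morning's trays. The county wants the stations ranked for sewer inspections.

Establish what is growing in the wells before you rank anything. Fluorescence shows an enzyme activity that some other bacteria share. A resident population of them could saturate the marsh trays every week while the drain gives true positives. Controls and further dilution cannot identify the growth, and the drain isolates say nothing about the marsh. Your readings alone cannot settle whether this is happening, so check as follows.

1. Keep today's trays. On future visits, collect about a liter per station so that you can concentrate the surplus for plating and qPCR.

2. From every tray, choose positive wells of both sizes at random. Sample them under BSL-2 containment and run an *Enterococcus*-specific PCR. This step matters most.

3. Set the number of wells by the certainty you need. When all n confirm, the one-sided 95% lower bound on the true-positive fraction is 0.05^(1/n), which is 55% for five and 74% for ten.

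4. If all confirm, report the most probable number (MPN) with the number tested. Otherwise, test the remaining positives, look up the MPN for the confirmed large and small counts, and apply your dilution factor. If that is impractical, report the tray as unquantifiable. Never scale the original MPN by the fraction confirmed, since the table is nonlinear and a full tray gives only a minimum.

5. Streak PCR-negative wells onto a nonselective agar, retest the colonies, and identify recurring organisms by 16S rRNA gene sequencing.

6. Compare each station with its mEI agar plates and bulk-water qPCR. Full trays alongside negative plates and sporadic qPCR detections suggest interference. Positive qPCR without growth can reflect dead or nonculturable cells.

Rank the stations on confirmed values, and label the earlier weeks presumptive. Even if many marsh wells prove false, that would not establish that the marsh is free of enterococci.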